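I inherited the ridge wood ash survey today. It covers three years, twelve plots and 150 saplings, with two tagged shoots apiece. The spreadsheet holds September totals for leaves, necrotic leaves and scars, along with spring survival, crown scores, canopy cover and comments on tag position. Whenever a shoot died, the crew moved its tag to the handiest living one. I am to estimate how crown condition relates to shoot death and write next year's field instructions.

What would the handiest living shoot be on a sapling with a dead top? It would probably be a big collar sprout. I would instinctively expect that to fare badly, with so many leaves close to infected litter. Yet such shoots can show little necrosis and almost no mortality by spring. If I average everything, the most damaged trees could appear to be recovering.

The arithmetic is (1 − f) × ordinary mortality + f × sprout mortality, where f is the sprout share. If a quarter of the tags sit on surviving sprouts, I lose a quarter of the mortality I meant to measure.

So I will first reconstruct origin from the comments and tabulate that share by crown score and year. Then I will graph necrosis and death against leaf count and origin within each plot and year. The evidence for the pattern is slight, and weak sprouts may differ, so I need to see it here. My provisional dividing line is more than 20 leaves. Those shoots get their own analysis, or a reported exclusion if there are only a handful.

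Next I will recode deaths from girdling below the year's growth as missing, since I cannot attribute them to the leaves we scored.

For ordinary shoots, I will fit two linked binomial models with logit links and random effects for tree and plot-by-year. Necrosis depends on crown status and cover. Mortality depends on both, plus necrosis probability and defoliation. I expect similar necrosis across crown classes but roughly fourfold odds of death on trees with dieback, an expectation I must not carry over to sprouts.

Afterwards I will refit with the vigorous shoots restored. Should all n sprouts survive, I will quote an upper 95% mortality limit near 3/n, which is optimistic if they share trees.

The crew's instructions will be to tag two reachable branch terminals, note origin and crown dieback, and keep the September and spring visits. Dead shoots get ordinary branch replacements, and dead saplings get symptomatic replacements.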